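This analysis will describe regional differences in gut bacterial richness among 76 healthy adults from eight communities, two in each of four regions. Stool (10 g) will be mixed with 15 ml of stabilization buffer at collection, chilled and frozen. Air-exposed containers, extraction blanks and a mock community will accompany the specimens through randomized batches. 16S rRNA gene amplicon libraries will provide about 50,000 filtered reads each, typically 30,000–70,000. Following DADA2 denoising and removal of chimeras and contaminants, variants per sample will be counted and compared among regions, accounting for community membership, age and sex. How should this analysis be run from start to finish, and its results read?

If this survey gave a wrong regional ranking despite clean blanks and a correct mock community, I would first look at read depth. A simple mock has no long tail of rare organisms, so it cannot show whether deeper stool libraries simply yield more variants. At 30,000 reads, however, a variant at 0.05% is expected about 15 times, and stool counts after DADA2 are usually rising only slowly. The extra variants at 70,000 reads would matter mainly if depth tracked region or the true differences were small. Randomized batches make the first unlikely, and subsampling to equal depth addresses both.

The controls also cannot see growth in stool before freezing. Ten grams in 15 ml is a fairly heavy load, and unmixed lumps could escape the buffer. Losing many variants would take a substantial bloom, concentrated in particular regions, which is unlikely with thorough mixing, chilling and freezing. Neither risk is likely to overturn the comparison.

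Run it as planned. Homogenize at collection, record time to freezing, and use one bead-beating extraction and PCR protocol throughout. Trim primers, filter, denoise with the same DADA2 pooling setting for all samples, merge pairs, and remove chimeras, contaminants and organelle sequences. Inspect rarefaction curves, then count variants at a common depth near 30,000 reads, averaging over repeated subsamples and resequencing any poor libraries. Avoid Chao1, because DADA2 discards the singletons it depends on. Fit richness against region, age and sex, with community as a random effect and small-sample degrees of freedom, since eight communities leave only about four for testing region.

Expect roughly a few hundred variants per person, and report adjusted regional differences with intervals alongside all eight community means. A difference shared by both communities in a region can be read as a real difference in detectable richness, although its cause remains open. A nonsignificant result with wide intervals would not establish that the regions are alike.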